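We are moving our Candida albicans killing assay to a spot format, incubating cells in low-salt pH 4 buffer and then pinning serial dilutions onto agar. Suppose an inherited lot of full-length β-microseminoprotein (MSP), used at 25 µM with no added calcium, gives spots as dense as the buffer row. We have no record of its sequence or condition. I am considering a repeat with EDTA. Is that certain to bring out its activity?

A quick verdict from those two rows could label usable protein as dead. MSP can leave C. albicans unharmed in your buffer and still kill once EDTA is added, and spotting the survivors does not change what happens during the incubation.

But no, recovery is not certain for this lot. It could have the wrong sequence or be extensively cleaved, and EDTA fixes neither. The repeat is still the right next move, since it costs just two more rows.

Prepare wells containing buffer, 25 µM MSP, 25 µM EDTA, and both at 25 µM. Give them four hours at 37°C, then pin identical dilution series on one plate. Read the combined row against the EDTA-only row, so that you do not credit the protein with killing by the chelator alone. If that control row thins out, try again with less EDTA. A rescue would not tell you which metal, if any, had been interfering.

If every row stays dense, prove the format with known active MSP, then have the lot analyzed or replace it. If only the combined row thins, save the lot for chelator-compatible work and record that it depends on EDTA.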